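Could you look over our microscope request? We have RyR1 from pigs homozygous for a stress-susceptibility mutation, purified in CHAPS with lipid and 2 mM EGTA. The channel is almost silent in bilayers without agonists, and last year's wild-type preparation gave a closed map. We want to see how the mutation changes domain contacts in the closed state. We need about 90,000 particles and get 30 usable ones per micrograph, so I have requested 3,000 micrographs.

Your request assumes that nearly every particle will be closed. CHAPS with lipid can favor opening enough to leave a sensitized mutant mostly open, and a closed wild-type map does not rule that out.

First, compare both genotypes in bilayers with 2 mM ATP at 40 nM free calcium. Silent resting channels cannot reveal a difference. If the mutant responds much more strongly, prepare for closed particles to be a minority.

Next, make fresh wild type with identical detergent, buffer and grid support, and process pilot datasets alike. Not every disease mutant opens, so this check matters. Assign states by the inner helices and gate radius.

Then divide your particle target by the yield per micrograph times the closed fraction. If a fifth were closed, you would need 90,000/(30 × 0.2), or 15,000 micrographs, plus a margin for poorer mutant resolution. If no closed class appears, try calcium-free calmodulin in both samples.

Finally, compare closed with closed, and report the fractions beside the control as properties of this preparation.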